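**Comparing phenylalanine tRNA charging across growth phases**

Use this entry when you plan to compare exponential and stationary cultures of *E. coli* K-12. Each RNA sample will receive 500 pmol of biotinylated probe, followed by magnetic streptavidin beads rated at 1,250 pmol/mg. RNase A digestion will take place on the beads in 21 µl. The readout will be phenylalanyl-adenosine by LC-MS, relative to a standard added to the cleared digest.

The common habit is to give weak samples extra beads, but that weakens them further. Twice the mass needed to cover the probe leaves only about 40% of the signal, which could be mistaken for a growth-phase effect.

1. Begin with 0.5 mg of beads. Their 625 pmol capacity covers the probe, making this a working amount, though not a proven optimum.
2. Run replicate portions of one RNA preparation on 0.5 and 1 mg, and adopt the mass with the higher normalized signal. Your beads need checking because the loss is established for only one product.
3. If peaks are weak, raise total RNA from 250 to 500 µg. Expect roughly three quarters more signal. Gains above that input are unconfirmed.
4. Divide the combined 2′ and 3′ peak areas by the standard's area, then multiply by measured supernatant volume over aliquot volume. This accounts for carried-over wash buffer, but it cannot restore signal lost before the standard went in.
5. Use one bead mass and one RNA input for both growth phases, since changing either moves the signal without any change in charging.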